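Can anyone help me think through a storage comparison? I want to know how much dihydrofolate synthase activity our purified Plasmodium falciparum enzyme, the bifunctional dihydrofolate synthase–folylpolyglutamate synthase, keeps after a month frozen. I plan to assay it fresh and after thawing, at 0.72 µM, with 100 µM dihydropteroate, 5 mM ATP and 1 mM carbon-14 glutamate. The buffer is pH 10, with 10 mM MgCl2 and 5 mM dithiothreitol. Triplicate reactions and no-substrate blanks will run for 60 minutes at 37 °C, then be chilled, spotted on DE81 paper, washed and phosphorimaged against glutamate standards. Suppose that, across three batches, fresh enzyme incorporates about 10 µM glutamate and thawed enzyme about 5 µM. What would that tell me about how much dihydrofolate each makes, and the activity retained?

The fresh enzyme makes roughly 10 µM dihydrofolate in the hour and the thawed enzyme roughly 5 µM, so about half the dihydrofolate synthase activity survives the month under your storage conditions.

Each dihydrofolate formed from dihydropteroate takes up one glutamate, so blank-corrected incorporation converts directly to product. With a bifunctional enzyme, it is natural to wonder whether the polyglutamate synthase activity adds more glutamates to that product and inflates the count. To matter, newly made dihydrofolate would have to compete strongly with the remaining dihydropteroate. It starts at zero and reaches at most 10 µM, while at least 90 µM dihydropteroate remains. Averaged over the fresh reaction, the starting substrate is in roughly twentyfold excess, and the excess is greater still in the thawed one. Without a strong preference for dihydrofolate, second additions will be a small share of the label, too small to alter a twofold comparison.

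The low conversion also keeps the comparison fair. You use at most 10% of the dihydropteroate, 1% of the glutamate and a tiny fraction of the ATP, so depletion should not compress the difference. At 0.72 µM enzyme, the amounts correspond to about 14 turnovers per enzyme per hour when fresh and 7 after thawing, or average rates of about 0.17 and 0.08 µM per minute. Calculate the thawed-to-fresh ratio for each batch, and report the mean, about 50%, with its spread.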